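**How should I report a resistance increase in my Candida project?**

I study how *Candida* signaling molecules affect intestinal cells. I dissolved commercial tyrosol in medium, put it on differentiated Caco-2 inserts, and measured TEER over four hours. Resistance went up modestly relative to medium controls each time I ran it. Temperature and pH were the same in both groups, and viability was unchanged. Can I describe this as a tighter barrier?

**Best answer**

Yes, you can describe it as tighter to ions. An early increase becomes misleading when live yeast share the insert. They push Caco-2 resistance up nonspecifically for around six hours, possibly by piling onto the surface, and can hide junction damage. You would then need a dye flux assay.

You added only a dissolved compound, so that problem does not arise. Subtract your blank, multiply by membrane area, normalize each insert to its starting value, and report the difference from controls along with its variation between runs.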